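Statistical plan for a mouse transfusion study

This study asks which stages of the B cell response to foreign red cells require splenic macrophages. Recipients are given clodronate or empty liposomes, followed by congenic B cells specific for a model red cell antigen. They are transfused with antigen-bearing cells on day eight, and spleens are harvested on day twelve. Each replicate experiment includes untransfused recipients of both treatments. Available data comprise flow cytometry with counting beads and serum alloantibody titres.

**Rationale.** Splenic B cells as a whole may still be severely reduced twelve days after clodronate. Donor cells per spleen would then reflect both this loss and any specific defect. For example, a halved pool would make a threefold defect appear sixfold. Support for this concern is narrow and findings vary among laboratories, so it must be checked in this model.

**Overall cellularity.** Bead-derived lymphocyte and B cell totals will be plotted first and reported as an outcome in their own right. The B cell definition will include CD138-positive cells with diminished CD19. If cellularity is preserved, absolute subset counts will be used.

**Primary endpoint.** If the pool contracts, donor plasmablasts, germinal centre cells and memory cells will each be expressed as:

100 × subset events ÷ total B cell events in the same spleen.

Host B cells will replace the denominator if donors contribute substantially to it.

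**Validation.** Because transfer follows depletion, donor cells may escape the loss. Untransfused recipients will determine which measure is valid.

- If donor frequencies agree between treatments, the primary endpoint stands.
- If donor counts agree despite host loss, counts will be used, since percentages would overstate the treated response.
- If neither agrees, responding counts will be divided by the mean untransfused donor count for the corresponding treatment.

**Composition.** Each subset will additionally be calculated as a percentage of all donor cells.

**Testing and display.** Normalized values will be log-transformed and compared by treatment, blocking on experiment. Individual mice will be plotted beside B cell totals and donor composition.

**Interpretation.** A selective macrophage requirement will be supported when a subset declines both after normalization and within the donor population. A decline that merely matches the pool will not qualify. Alloantibody titres can corroborate plasmablast loss, but will remain secondary because they also depend on pool size.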